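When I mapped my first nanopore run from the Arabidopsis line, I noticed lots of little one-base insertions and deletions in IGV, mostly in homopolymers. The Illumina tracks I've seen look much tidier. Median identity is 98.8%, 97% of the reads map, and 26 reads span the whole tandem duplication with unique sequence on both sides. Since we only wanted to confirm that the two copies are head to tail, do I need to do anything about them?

No, you can leave them alone. Small homopolymer indels are the usual nanopore error, and 98.8% median identity with 97% mapping is a healthy run. They cannot change the apparent orientation of a copy.

Your 26 spanning reads are ample evidence. If both copies run in the same direction within those reads, the duplication is head to tail. A dot plot of one read against the single-copy reference makes a good figure, with the copies appearing as two parallel diagonals.

For a tidier IGV view, turn on the option to hide small indels and set the threshold to about 10 bases.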